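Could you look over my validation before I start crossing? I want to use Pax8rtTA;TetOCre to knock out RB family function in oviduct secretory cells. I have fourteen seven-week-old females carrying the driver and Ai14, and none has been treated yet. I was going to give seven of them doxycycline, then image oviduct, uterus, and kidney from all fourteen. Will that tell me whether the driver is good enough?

Keep your groups, but add thymus and ovary to every dissection. Your list follows Pax8 expression, and it also needs to follow where RB loss would hurt. An untreated mouse of this line can have a spotless oviduct and recombined thymic epithelium. With the whole RB family disabled, those cells multiply, and the resulting mass can suffocate the animal.

1. Give seven mice 2 mg/mL doxycycline in drinking water for two weeks. Never expose the others, since their thymi are your most informative samples.
2. Co-stain thymic sections for keratin, and divide tdTomato-positive epithelial cells by total epithelial cells.
3. Read each organ individually. Expect oviduct signal only with treatment, none on the ovarian surface, and thymic signal in both groups. That last expectation rests on limited evidence, so trust your own counts.
4. If the thymus is positive, breed a few mice of the cancer genotype first. Follow treated and untreated animals to your endpoint, watching respiration and comparing thymic weight and histology with Cre-negative siblings.

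Should the thymus enlarge, stop at early tubal lesions or validate an Ovgp1-based driver.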